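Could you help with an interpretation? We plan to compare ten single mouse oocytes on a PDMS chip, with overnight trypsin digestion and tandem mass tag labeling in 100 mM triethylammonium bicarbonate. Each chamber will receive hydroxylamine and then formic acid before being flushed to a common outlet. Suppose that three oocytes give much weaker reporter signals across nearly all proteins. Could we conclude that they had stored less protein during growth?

Your samples will stay separate through steps designed for tubes, but will undergo them in enclosed spaces made of something else. Chemistry can behave differently against an unfamiliar wall, and any resulting disturbance need not strike all compartments equally. Losses before pooling then become indistinguishable from differences between samples.

With one oocyte per chamber, a chamber that delivers only part of its contents would look just like a cell with poor reserves. You could end up describing a subpopulation that the device created. Normalizing to total signal wouldn't help, as it would erase the very quantity you want.

There is a particular reason to withhold your conclusion. Hydroxylamine followed by formic acid can darken PDMS channels and produce bubbles, which displace liquid and obstruct flow. Acid may be breaking down the hydroxylamine, though that is unproven. The peptide losses haven't been measured, so you can't correct for them.

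Quench with Tris instead, whose primary amine consumes the leftover tag. It prevents the problem even in your bicarbonate buffer. Add 200 mM Tris, pH 8, at one third of the labeling volume to reach 50 mM, and shake for a full hour. Then double the volume with 10% formic acid. Rehearse this on a blank chip, and in the real run photograph every chamber after labeling and after acidification. Consider a biological explanation for weak signals only where the chamber stayed clear and emptied properly.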